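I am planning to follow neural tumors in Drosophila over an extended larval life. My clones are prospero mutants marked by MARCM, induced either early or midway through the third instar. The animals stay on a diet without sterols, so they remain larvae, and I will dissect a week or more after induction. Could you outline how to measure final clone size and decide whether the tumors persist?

Build the measurement around Miranda staining. The mutant genotype is permanent, but GFP requires ongoing expression. Over a week, late-induced neuroblasts enter a quiescent-like state, and many go dark while retaining Miranda. GFP alone would suggest regression. It should also exaggerate the size advantage of early clones, which usually contain Chinmo-positive cells that sustain growth.

1. Induce sparsely so that tumors stay apart, and raise uninduced controls of matching age and diet.
2. Collect animals about three days after induction and again at the endpoint.
3. Stain for Miranda, GFP, DNA and phospho-histone H3, and image entire nerve cords.
4. Find tumors in the Miranda channel without a GFP mask. This step matters most. Treat each contiguous three-dimensional cluster of supernumerary positive cells as a clone, and count all members, including those with nuclear Miranda.
5. Exclude normal neuroblasts by their solitary, stereotyped positions in controls. Appearance will not separate them, because they too shrink and grow extensions with age. Report totals with and without doubtful cells.
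6. Calculate f = GFP-positive cluster neuroblasts / all cluster neuroblasts for every condition and time. GFP misses the proportion 1 − f. No general correction factor exists.
7. Record clusters per cord, including completely unlabelled ones, and score mitoses and cytoplasmic extensions.
8. Verify that GFP and Miranda neuroblast counts agree in young clones and that uninduced animals have no clusters. These checks matter because independent lineage tracing has not validated the cluster rule.

If GFP declines while Miranda counts hold, a lower f indicates label loss, whereas an unchanged f points to smaller cells. Extensions and infrequent mitoses support quiescence. If Miranda counts drop too, test directly for death and differentiation.

This approach cannot find clones without extra neuroblasts. Analyze any animals that metamorphose separately, because most late-induced tumors then really do differentiate and disappear.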